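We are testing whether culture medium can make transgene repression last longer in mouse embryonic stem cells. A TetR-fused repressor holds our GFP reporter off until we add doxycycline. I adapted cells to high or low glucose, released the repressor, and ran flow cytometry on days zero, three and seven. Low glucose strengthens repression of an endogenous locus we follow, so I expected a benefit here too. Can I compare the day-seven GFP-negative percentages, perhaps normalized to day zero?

That depends on whether both cultures were equally silenced on day zero, which your endogenous locus cannot tell you. In fission yeast, low glucose increases silencing at a native boundary while weakening it at a tethered reporter before release. That evidence is narrow and may not extend to mouse cells, so check your own files.

Set a fixed off gate at the 99th percentile of reporter-free cells. Overlay the complete day-zero distributions alongside an unrepressed control, looking for shifts even within the gate.

If they match, divide the day-seven off fraction by the day-zero off fraction. Compare at equal doublings too, because slower growth can make repression seem more durable.

If low glucose starts brighter, report impaired initial silencing and say that persistence remains unresolved. Normalization adjusts the count of dark cells but cannot make their chromatin equivalent, and a small denominator makes the ratio erratic.

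Should a separate dark population exist, you could sort it before release, check its repressive marks by ChIP, and follow it with and without doxycycline. This is a reasoned precaution without formal validation, and it speaks only for those cells.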